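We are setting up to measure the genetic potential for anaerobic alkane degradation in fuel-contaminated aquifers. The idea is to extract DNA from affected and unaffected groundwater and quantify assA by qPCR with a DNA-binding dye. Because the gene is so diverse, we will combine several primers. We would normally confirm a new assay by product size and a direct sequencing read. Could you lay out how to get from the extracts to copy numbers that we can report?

Your most useful addition is to measure what share of the product is assA. This kind of assay can give the right band and a matching Sanger read while most clusters from its reamplified, deep-sequenced product cannot be confirmed as target. Dye reports all double-stranded DNA, gels merge similar lengths, and direct reads hide individually rare sequences.

1. Run the qPCR with standards and blanks, and save the products. Do your usual gel and read, noting any extra bands. With clean blanks, a correct band and matching read establish presence.

2. Choose one high-count sample and one background sample. Clone their original qPCR products with no further PCR, and Sanger-sequence about 20 clones from each.

3. If you already have amplicon data by then, you can count the reads in each cluster instead, remembering that reamplification can shift proportions. Don't use the fraction of clusters as a measure of inflation, because a few abundant target clusters could account for most molecules.

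4. Search the sequences against a general database as both DNA and protein. Read the annotations, since a strong hit may be to a different gene.

5. For each sample, divide the numbers of target, clearly unrelated and unmatched clones or reads by the total. Keep the last two groups separate, as unmatched sequences may include poorly annotated targets.

6. Use uncontaminated water from the same site as your baseline. It may contain real assA, so don't treat it as a specificity control.

7. If many sequences are clearly unrelated, the count is probably inflated. Confirm any read-based finding by cloning, then try redesigning the primers and recheck both specificity and coverage.

8. If most sequences are target and the gel shows no extra bands, large off-target inflation is unlikely, so keep the count. Until you reach that point, report apparent copies that may be inflated, and do not describe them as conservative.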